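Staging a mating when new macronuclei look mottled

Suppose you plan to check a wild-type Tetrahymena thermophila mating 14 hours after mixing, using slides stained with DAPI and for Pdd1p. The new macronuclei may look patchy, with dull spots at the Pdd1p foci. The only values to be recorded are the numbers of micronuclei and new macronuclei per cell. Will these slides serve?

Yes, DAPI is suitable for this count. Dull spots cause trouble when they are taken to mean that individual Pdd1p bodies have lost their DNA, since at this stage those bodies retain DNA and label strongly with an anti-DNA antibody. Your tally concerns whole nuclei, which remain plainly visible whatever the bodies contain.

Focus through each cell to catch overlapping nuclei, and distinguish the small, bright micronuclei from the larger new macronuclei. Count each mottled macronucleus once, and proceed with your usual stain.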